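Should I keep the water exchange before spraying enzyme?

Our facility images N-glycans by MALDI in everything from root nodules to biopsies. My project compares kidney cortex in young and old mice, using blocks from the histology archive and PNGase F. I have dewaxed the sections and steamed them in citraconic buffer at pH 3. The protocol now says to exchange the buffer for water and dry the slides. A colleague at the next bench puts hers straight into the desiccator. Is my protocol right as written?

Best answer: Yes, keep the exchange. Leaving it out makes sense when the enzyme is PNGase H+, which prefers a pH around 2.6. People use that enzyme on plants because it releases core α1,3-fucosylated glycans, and drying directly from the retrieval buffer keeps the section acidic. That may be what your colleague is doing.

You are using PNGase F, which prefers neutral to mildly alkaline conditions, so leftover acid would work against you. Mouse N-glycans lack core α1,3-fucose, so you have no reason to change enzymes either. The other worry in plant work is that unfixed frozen sections may give no glycans, but your histology blocks are already fixed and embedded.

Exchange the buffer for water, dry the slides, spray PNGase F, and incubate and apply matrix as usual. Process both age groups together.

The plant advice is lightly tested and does not hold consistently across labs, so anyone adopting it should try it on spare tissue. For your run, the routine check of one section for clear, well-localized glycans is enough.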